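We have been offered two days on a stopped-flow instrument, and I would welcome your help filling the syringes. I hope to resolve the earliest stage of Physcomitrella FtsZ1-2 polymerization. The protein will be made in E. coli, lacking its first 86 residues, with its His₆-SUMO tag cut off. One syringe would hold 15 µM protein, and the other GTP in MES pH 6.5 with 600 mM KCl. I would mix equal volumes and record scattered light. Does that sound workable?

Most people would trigger FtsZ just that way, with mild acid and plenty of potassium. But Physcomitrella FtsZ1-2 from E. coli aggregates at acidic or neutral pH and at higher salt, so you would be timing precipitation.

Purify it in 25–50 mM glycine pH 9.5–10.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol. Titrate with KOH, since sodium inhibits this protein.

Then give both syringes the same buffer: 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Put 15 µM protein in one and 4 mM GTP in the other, checking the pH after adding nucleotide. Mixing gives 7.5 µM protein and 2 mM GTP without a pH or KCl jump. Flush the lines with this buffer beforehand, and record at 350 nm and 25 °C for long enough to get past the lag.

The detector also sees aggregates, so confirm by negative-stain electron microscopy that filaments require GTP. Chloroplast rates could differ, so run the matched syringes and report your kinetics as pH 10 values.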